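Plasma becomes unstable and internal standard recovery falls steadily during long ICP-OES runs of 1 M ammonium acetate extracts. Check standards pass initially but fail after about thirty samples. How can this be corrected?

The likeliest cause is salt and carbon building up in the nebuliser and injector, with the acetate also overloading the plasma. Clean both, then dilute the extracts five- to tenfold in 2% nitric acid and match the standards to that matrix.

- Fit a high-solids nebuliser, an injector of at least 2 mm and an argon humidifier.
- Use about 1400 W, slightly more auxiliary gas and radial viewing.
- Rinse for 60 seconds between samples, and run a check every ten.

Changing nebuliser backpressure points to a blockage, while a crusted or black tip implicates the injector. If neither appears, replace the pump tubing and check the spray chamber drain. If dilution costs too much sensitivity, evaporate the extracts and redissolve in acid. Rerun everything after the last passing check.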